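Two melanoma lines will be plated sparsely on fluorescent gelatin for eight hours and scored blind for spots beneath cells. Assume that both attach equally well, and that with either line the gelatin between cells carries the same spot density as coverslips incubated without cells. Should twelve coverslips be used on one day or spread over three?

Model answer. Replication only helps if the score represents the process, and a single score can mislead when it covers unlike components. Mice that switch choices after errors, for example, can seem to repeat them when inattentive spells are included. On gelatin, the corresponding danger is a second component, distant degradation, which may change more than that beneath cells.

That requires distant degradation to be present. Here the intervening gelatin matches the blank, so the usual under-cell measures suffice. Run three independent experiments, each with two coverslips per line at matched density. Score the percentage of degrading cells and spots per degrading cell, treating each experiment as one replicate.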